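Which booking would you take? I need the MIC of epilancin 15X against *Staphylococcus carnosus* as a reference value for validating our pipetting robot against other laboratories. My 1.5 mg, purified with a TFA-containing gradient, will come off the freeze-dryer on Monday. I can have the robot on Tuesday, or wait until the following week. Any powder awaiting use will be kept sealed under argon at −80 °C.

Most people would fear degradation during the wait, but a week dry, cold and under argon is little cause for concern.

The earlier slot, however, sends a compound straight from purification into a functional test. A dry solid can still contain purification reagents bound as salts, and a reference value may then reflect the preparation as much as the compound.

Monday's powder will be the trifluoroacetate salt. Though there's too little of that anion to influence the bacteria directly, it makes epilancin 15X seem substantially less potent. We don't know how. Your MIC would be high beside those of laboratories using exchanged peptide, and you might fault the robot.

Take the later booking, and spend four or five days getting rid of the trifluoroacetate. On Monday, dissolve the powder in about 4.5 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight. Do the same on Tuesday and Wednesday, as three rounds is the minimum. Once those are finished, make the stock in sterile water and measure its concentration before loading the robot.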